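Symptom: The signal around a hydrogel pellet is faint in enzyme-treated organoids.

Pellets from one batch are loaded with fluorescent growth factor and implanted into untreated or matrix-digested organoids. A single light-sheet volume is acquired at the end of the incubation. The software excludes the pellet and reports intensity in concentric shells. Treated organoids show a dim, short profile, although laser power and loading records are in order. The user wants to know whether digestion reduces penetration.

Possible cause: The pellets may no longer be equal sources. Each holds a finite supply, and the surrounding tissue can speed release or reduce protein stability. A profile can therefore exceed the control early and nearly vanish later. Excluding the pellet hides the evidence.

Procedure:

1. Reopen the raw volumes and measure a thin shell just inside each pellet's surface. If it is saturated, acquire an additional short exposure with settings shared by all groups.

2. Repeat with earlier acquisitions, running the groups in parallel. One, two and four hours are starting points. Include blank pellets, and keep light exposure low and equal so that bleaching does not mimic depletion.

3. Measure tissue separately in 10 µm shells out to about 200 µm. Subtract the corresponding blank values from pellet and tissue readings. Scale to one reference, such as the mean innermost tissue shell of the earliest controls.

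4. Calculate each profile's area. For intensity I at distance d from the surface, fit both log I against d and log I = a + b log d, choosing by the residuals.

5. Compare pellet signal across treatment and time before comparing profiles. Use two-way ANOVA with confidence intervals, allowing for repeated measurements if organoids were reimaged. Check the intercepts too, but remember that they come from tissue and cannot replace pellet readings.

Resolution: Where pellets match, read differences in area and slope as tissue effects. Where they differ, report depletion and use earlier, matched times. Division by final pellet intensity is not a validated repair, because the profile also reflects earlier output. If only a depleted endpoint exists, state that source and tissue effects are inseparable.

Limits: Evidence for this behaviour is narrow, coming from Fgf8 beads in mouse forebrain, so establish your own window. Depletion may explain only part of the loss. Claim a steady state only when a group's successive profiles agree.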